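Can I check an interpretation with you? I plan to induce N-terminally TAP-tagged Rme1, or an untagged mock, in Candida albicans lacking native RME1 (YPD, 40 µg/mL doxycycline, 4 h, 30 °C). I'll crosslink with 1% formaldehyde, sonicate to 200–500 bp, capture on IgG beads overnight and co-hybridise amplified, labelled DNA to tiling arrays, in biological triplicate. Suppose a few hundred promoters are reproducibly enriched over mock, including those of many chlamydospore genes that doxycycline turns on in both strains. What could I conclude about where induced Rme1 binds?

IgG beads capture the protein A portion of the TAP tag, so enrichment over the mock identifies DNA crosslinked to tagged Rme1. Your mock is well matched because it has the same doxycycline treatment and induces untagged Rme1. That helps account for sticky chromatin and for background from strongly transcribed genes.

My main question would be whether the tag, at roughly 20 kDa, changes how Rme1 behaves. If it seriously disrupted folding, nuclear entry or DNA recognition, the tagged strain should fail to activate the genes that untagged Rme1 activates. Instead, the chlamydospore genes come on in both strains, and there is no native Rme1 to cover for a defective fusion. The tagged protein is therefore working, and it is found at the promoters of many of the genes it turns on. A subtle change in affinity at a few weak sites would not alter that picture.

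You could conclude that, after 4 hours of induction in YPD at 30 °C, Rme1 occupies those few hundred promoters, including those of many chlamydospore genes. Your fragment size places each site to within a few hundred base pairs, whether Rme1 contacts the DNA itself or through a partner. Together with the expression response, this is good evidence that the bound, induced chlamydospore genes are direct targets of induced Rme1.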